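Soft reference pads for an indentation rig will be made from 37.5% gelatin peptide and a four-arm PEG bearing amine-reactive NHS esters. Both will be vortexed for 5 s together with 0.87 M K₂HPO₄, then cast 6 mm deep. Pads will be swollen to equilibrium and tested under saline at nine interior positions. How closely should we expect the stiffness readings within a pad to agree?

Drying often distorts indentation maps, but these pads will be submerged throughout. Less obvious is the race between making the liquid uniform and making it solid. A concentrated additive can cause a passing precipitation where it lands, and if bonds form faster than that clears, the product keeps a record of it.

Gelatin peptide precipitates in this way on meeting concentrated K₂HPO₄, probably through salting out. When the cross-linker is an anhydride oligomer, combining everything at once gives weak, uneven gels. You have the same peptide and salt, with the activated PEG supplying the competing reaction. Its kinetics differ, so this is a suspicion, but I would anticipate scattered readings and a low average. On a supposed reference pad, that scatter could easily be charged to the rig.

The useful fact is that the precipitate goes back into solution when peptide and phosphate are mixed by themselves. Add one volume of phosphate to four of peptide, and mix thoroughly for 30 s or longer, until no haze remains. Only then introduce the cross-linker, vortex and cast. Holding the phosphate back to the end is no solution, as it puts the precipitation inside the reaction period. To establish whether this matters for your PEG, map pads made by the drafted route alongside pads of identical composition made from a clear premix. The premixed ones should vary less from point to point if trapped precipitate is responsible.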